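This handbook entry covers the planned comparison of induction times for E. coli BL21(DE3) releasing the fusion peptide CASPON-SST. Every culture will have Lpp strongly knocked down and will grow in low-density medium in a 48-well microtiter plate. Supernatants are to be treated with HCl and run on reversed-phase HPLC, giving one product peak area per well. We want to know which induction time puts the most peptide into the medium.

Use HPLC as planned. It often misses nearly all of this peptide in stirred-tank cultures with strong Lpp knockdown, but in low-density microtiter cultures it agrees with SDS-PAGE, even with strong knockdown.

1. Pellet the cells so that you measure only released peptide.
2. Treat all supernatants identically with HCl to keep wells comparable.
3. Inject them alongside purified standards, which convert peak area to concentration.
4. Correct for dilution, average the replicate wells, and choose the induction time with the highest titer.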